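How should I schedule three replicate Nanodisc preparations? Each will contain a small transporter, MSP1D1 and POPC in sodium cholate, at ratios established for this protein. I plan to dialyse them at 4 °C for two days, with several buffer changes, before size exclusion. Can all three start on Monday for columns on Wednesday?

Best answer: Assembly in the cold is worth a thought, because components that rearrange sluggishly can be left behind when their solubiliser disappears quickly. That probably explains why methyl-β-cyclodextrin makes fewer, less uniform DOPC or DOPS discs when cold, despite their fluidity, and is best used for 10–15 minutes at 30 °C.

That concern belongs to rapid capture, though. Your cholate leaves through a membrane over many hours, and gradual removal near 4 °C is a standard way of making POPC discs. Keep your timetable. Set up three separate mixtures on Monday, dialyse them in the cold room with matching buffer changes, and run the columns cold on Wednesday.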